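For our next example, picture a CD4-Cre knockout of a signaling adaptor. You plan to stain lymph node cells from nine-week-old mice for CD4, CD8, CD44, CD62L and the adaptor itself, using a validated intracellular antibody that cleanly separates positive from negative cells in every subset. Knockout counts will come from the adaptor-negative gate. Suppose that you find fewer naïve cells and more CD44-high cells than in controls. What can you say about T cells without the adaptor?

These numbers are built up one cell at a time. As each cell passes the lasers, the instrument records its lineage, its surface phenotype and its adaptor content together. You then multiply the fraction of live cells in each gate by the organ's live cell count.

Now, a loss of naïve cells with a gain of CD44-high cells can mislead you when every T cell in a CD4-Cre mouse is assumed to be mutant. Cells that escaped deletion can fill the CD44-high gate and be counted as knockouts. But look at how our cells enter the count. Each one has been shown to lack the protein by a validated stain, in the subset and at the age that we care about. These are mutant cells.

So proceed in the ordinary way. Compare absolute numbers for each CD4 and CD8 subset, with the mouse as the replicate. Conclude that adaptor-deficient T cells include fewer naïve and more memory-phenotype cells, and take up altered differentiation and homeostatic expansion as the explanations to explore.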